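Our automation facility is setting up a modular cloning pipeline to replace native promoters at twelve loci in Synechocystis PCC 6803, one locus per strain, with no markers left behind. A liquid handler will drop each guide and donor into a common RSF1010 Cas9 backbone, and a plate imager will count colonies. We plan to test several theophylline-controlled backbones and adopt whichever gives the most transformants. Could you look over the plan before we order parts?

Build the common backbone with Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9, and judge it by edited colonies recovered.

Transformant counts only tell you about leak. A backbone that barely makes Cas9 could win your contest and then fail to edit the roughly twenty chromosomes in each cell. You need a strong promoter held down by a tight switch. PconII tends to give too little editing, while riboswitch C combines low output with leak.

1. Keep the promoter and entire leader as one module, because their separate contributions are unknown. You need neither LacI nor IPTG.
2. Add PnrsB driving LVA-tagged MazF to the backbone. RSF1010 persists without selection, and the tag limits toxicity before nickel is added.
3. Give each construct a guide and a donor with arms of about 350 bp. Make sure the edit destroys the guide's target.
4. Pilot a few loci alongside a control lacking Cas9 expression. Support for this design comes from few loci, so yours need checking.
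5. Select without theophylline, and look for colony numbers approaching the control.
6. Have the robot suspend three fresh colonies separately to OD730 0.2 and spot fivefold dilutions with and without 0.25 mM theophylline. Look for heavy killing. A higher dose only loses more cells.
7. After 10–14 days, genotype green, unbleached colonies for loss of the original allele. Restreak mixed ones on inducer.
8. Rank designs by yield, which is the fraction surviving induction multiplied by the fraction of survivors edited.
9. Redesign guides that give few transformants or little killing, remembering that escape mutations also reduce killing. If the position is fixed, try LVA-tagged Cas9 for an overly strong guide. For a weak one, try riboswitch E* with Ptrc carrying the BBa_J23104 −10 box.
10. Plate finished strains on nickel without antibiotic and verify plasmid loss, expecting it in a quarter to three quarters of colonies.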